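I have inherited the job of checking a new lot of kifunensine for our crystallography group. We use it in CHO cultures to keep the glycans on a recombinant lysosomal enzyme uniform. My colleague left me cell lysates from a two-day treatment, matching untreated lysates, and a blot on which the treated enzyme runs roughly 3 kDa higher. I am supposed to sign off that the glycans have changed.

The size looks right, but an uncleaved signal peptide would also weigh about that much. Lengthy kifunensine exposure can leave overexpressed EDEM1 running high even when stripped of N-glycans, perhaps because its already slow signal cleavage lags further. That mechanism is unproven, and my enzyme may behave differently, so I need to check.

I will denature both lysates and run them with and without PNGase F, keeping the digests adjacent and verifying complete digestion. I can credit glycans only with the portion of the gap that disappears. Anything left needs another explanation.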